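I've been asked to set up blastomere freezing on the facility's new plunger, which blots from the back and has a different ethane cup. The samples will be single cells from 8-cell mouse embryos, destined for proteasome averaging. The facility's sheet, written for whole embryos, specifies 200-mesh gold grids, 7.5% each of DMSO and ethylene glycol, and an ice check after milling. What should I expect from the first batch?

I notice that I'd be solving an easier problem with the settings for a harder one. When a preventive measure is overdone, the fault it prevents simply stays away, and the first attempt looks like a finished optimisation. I can't know how far I am from the boundary until I've crossed it.

These cells are about 35 µm across, against 80 µm for an embryo, and probably shed heat faster. So I expect vitreous ice. I also expect fainter particles than necessary, since cryoprotectant narrows the difference between protein and its surroundings. If the proteasomes aligned badly, I might well blame the new instrument. I can't put a figure in ångströms on the penalty.

The known benchmark for these blastomeres is that 2.33% of each vitrifies reliably and 1.75% of each doesn't. Our plunger may cool differently, so I need to locate that boundary here. I'll prepare grids ending at 1.75%, 2.33% and 3.5%, with the central condition getting 3 minutes at 1.75% and 3 minutes at 2.33% in KSOM. I'll hold blotting constant and keep the cells well separated, so that crowding doesn't confuse the comparison. If even 1.75% works on this machine, I'll go lower. The sheet will get the lowest concentration that gives vitreous lamellae grid after grid.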